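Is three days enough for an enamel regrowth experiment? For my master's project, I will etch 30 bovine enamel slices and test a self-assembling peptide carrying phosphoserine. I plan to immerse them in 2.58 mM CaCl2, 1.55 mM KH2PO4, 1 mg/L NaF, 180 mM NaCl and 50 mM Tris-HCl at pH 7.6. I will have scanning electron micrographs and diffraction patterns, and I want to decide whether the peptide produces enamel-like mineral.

Change the medium first, then allow six days. In that buffer, two related peptide coatings give disordered mineral at three days, just as bare enamel does, although both guide ordered regrowth in artificial saliva. You could therefore abandon a peptide that works.

Coat the etched slices with 25 µM preassembled peptide for 12 hours. Keep them at 37 °C in commercial artificial saliva, replacing it every day. The Gladness product works, while other recipes would need checking. Include uncoated and unmodified-peptide slices, etched-only and sound references, and a proven coating if you can get one.

On day six, image cross-sections and measure hardness by nanoindentation. An effective coating gives a compact, aligned layer and restores most of the lost hardness, with wide scatter, whereas controls regain almost none. Hydroxyapatite peaks cannot decide this, since disordered deposits produce them too.

Diluting the buffer is not an established fix. Spontaneous precipitation might be responsible, but so might missing growth modifiers. Run the saliva experiment, and drop your peptide for those conditions if it fails while another coating succeeds beside it.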